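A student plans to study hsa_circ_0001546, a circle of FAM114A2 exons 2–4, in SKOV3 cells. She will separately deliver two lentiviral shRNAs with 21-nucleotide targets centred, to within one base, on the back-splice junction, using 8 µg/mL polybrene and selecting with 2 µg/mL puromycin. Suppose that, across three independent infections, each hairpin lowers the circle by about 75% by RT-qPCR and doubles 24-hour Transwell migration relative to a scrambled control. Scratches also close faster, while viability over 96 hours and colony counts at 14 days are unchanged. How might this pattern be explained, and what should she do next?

Faster scratch closure and more cells crossing a Transwell membrane can reflect either greater motility or greater cell numbers. Viability and colony formation are unchanged, so growth cannot plausibly explain a doubling within 24 hours.

Because linear FAM114A2 mRNA contains the same exons, could the hairpins be silencing it too? Efficient cleavage by Argonaute requires pairing through the seed, across the centre of the guide and beyond. The end of exon 4 meets the start of exon 2 only at the back-splice, so a centred hairpin finds just 10 to 12 or so consecutive matching bases at either site in the linear message. That is too little for effective cleavage, and a seed match alone generally represses weakly, especially outside the 3′ UTR. Loss of the host transcript is therefore an unlikely explanation, and she can document its level using her existing cDNA and primers outside exons 2–4.

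The pattern, reproduced with both hairpins across three infections, is best explained by hsa_circ_0001546 restraining SKOV3 migration without measurably affecting proliferation or survival. Next she should restore the circle with a hairpin-resistant construct, expecting migration to return towards baseline, and overexpress it in parental cells to see whether migration falls. She can then test Matrigel invasion and use junction-probe pull-downs to identify the proteins or microRNAs through which the circle limits motility.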